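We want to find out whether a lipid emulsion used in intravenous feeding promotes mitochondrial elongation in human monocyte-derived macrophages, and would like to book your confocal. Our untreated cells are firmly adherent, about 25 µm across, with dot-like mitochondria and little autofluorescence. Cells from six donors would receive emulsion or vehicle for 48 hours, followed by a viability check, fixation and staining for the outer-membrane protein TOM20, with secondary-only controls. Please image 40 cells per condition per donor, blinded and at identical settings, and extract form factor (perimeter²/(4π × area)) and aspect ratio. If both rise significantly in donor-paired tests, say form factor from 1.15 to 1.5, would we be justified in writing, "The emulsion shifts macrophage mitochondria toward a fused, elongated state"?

If the emulsion does promote fusion, your dots should become tubules, and both measures should rise. So what else could raise them? Blinding and donor pairing deal with selection bias and donor variation, and the viability check covers overt toxicity. Lipid loading might add autofluorescence, but secondary-only controls of treated cells would show that.

Still, I'm wondering what those cells will look like inside after 48 hours. Macrophages readily take up lipid, so I'd expect droplets, possibly filling much of the cytoplasm. That could squeeze mitochondria into the gaps or line them up around droplet surfaces. Our confocal resolves roughly 250 nm laterally, and worse in depth, and TOM20 marks the very surfaces that would be touching. A row of separate dots could then be segmented as one long mitochondrion.

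Would that be enough to give your numbers? A circle has a form factor of 1, while two just-touching circles counted together approach 2, with an aspect ratio of about 2. Starting from 1.15, you could reach 1.5 if roughly four in ten measured objects were such pairs, and longer chains would need fewer. Both measures would rise together, and could do so in every donor, without any fusion or elongation.

Could we tell from the same images? Object counts would fall and object areas would rise either way. A droplet stain would show crowding, but truly elongated mitochondria can wrap around droplets too. And the well-spread untreated cells tell us little about how much room remains after loading. What we need to know is whether each long object has one continuous interior.

So those results alone wouldn't justify your sentence. I'd keep the TOM20 imaging and add a live continuity test in both conditions, using matrix-targeted photoactivatable GFP in cells from a few donors. Activate one end of an apparent tubule and see whether the signal promptly fills it or stays in one dot. Write "fused, elongated" only if it spreads through longer structures after emulsion treatment.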